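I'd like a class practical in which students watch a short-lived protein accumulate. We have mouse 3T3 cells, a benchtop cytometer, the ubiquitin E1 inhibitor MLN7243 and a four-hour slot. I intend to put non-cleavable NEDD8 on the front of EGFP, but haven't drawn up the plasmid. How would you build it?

Your students will infer quantity from the glow of one half of a two-part protein. That inference fails whenever the other half stops it from lighting up, so the join matters.

With NEDD8 immediately in front, EGFP is nearly dark in mammalian cells, probably through poor folding or maturation. The class would see little shift and conclude that little had accumulated.

Separate the domains with an eight-residue spacer, which rescues the signal while degradation stays fast, and change precursor glycines 76 through 78 to alanine to limit cleavage. Rehearse in your 3T3 cells, since even the direct fusion glows in E. coli. After two to three hours with 10 µM MLN7243, divide the rise in fluorescence by the rise in GFP band intensity on an unsaturated blot. Compare a reliably fluorescent, destabilized GFP alongside, and replace the spacer if yours is severalfold dimmer.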